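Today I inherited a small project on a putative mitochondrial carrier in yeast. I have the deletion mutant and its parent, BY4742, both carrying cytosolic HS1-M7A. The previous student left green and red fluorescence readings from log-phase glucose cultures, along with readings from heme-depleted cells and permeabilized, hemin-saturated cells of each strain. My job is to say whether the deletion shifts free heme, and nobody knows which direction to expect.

Most people would simply convert the M7A ratios to occupancy and compare the strains. Is there any reason for me not to? It would be risky with functional Hap1, as in W303, because M7A usually starts almost empty there and can miss a decrease. But BY4742 descends from S288C and carries its transposon-disrupted HAP1, as does the mutant made from it. M7A should therefore sit at roughly 25-60%, with room to move either way. HS1 would be almost full, so switching would gain me nothing.

I will go ahead with the existing data. For each strain, I will take R as eGFP/mKATE2 and calculate (R − R_empty)/(R_full − R_empty), using its own depleted and saturated samples as the limits. I will see that the parent lies clear of both limits, then judge the difference between strains against the variation among independent cultures. Lower occupancy in the mutant will mean less cytosolic free heme. I will report percentages and leave any claim about total heme to a separate assay.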